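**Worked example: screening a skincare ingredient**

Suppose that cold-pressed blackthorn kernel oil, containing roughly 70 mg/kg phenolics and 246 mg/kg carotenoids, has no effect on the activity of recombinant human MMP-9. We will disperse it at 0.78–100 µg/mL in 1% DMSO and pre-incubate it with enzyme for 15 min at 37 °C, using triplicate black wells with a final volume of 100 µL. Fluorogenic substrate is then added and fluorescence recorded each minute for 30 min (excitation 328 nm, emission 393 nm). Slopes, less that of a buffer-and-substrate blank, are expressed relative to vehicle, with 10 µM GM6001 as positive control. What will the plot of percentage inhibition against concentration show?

Let's list what differs between our sample and vehicle wells. Both contain enzyme, substrate and 1% DMSO, so the solvent effect cancels. Only the oil differs, and our blank lacks it, so any optical effect of the oil goes uncorrected.

Could its own fluorescence mislead us? A steady glow shifts the intercept and leaves the slope alone, so we would need drift comparable to the rate of substrate cleavage. At the top dose we have just 7 ng/mL phenolics and 25 ng/mL carotenoids, roughly tens of nanomolar each. These are weak emitters at our wavelengths, and even complete bleaching should barely register against the bright cleavage product.

Could the oil block light instead? That would scale the slope down, so it would not cancel. But roughly 45 nM carotenoid over a 3 mm path absorbs only about 0.002 even at its visible peak, and less at our wavelengths. Droplets at 0.01% oil may scatter a little, perhaps shifting the highest point by a few percent, which is too little to resemble a real inhibition curve.

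We should therefore see an essentially flat line scattered around 0% inhibition from 0.78 to 100 µg/mL, with no IC50 to fit, while GM6001 gives nearly complete inhibition.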